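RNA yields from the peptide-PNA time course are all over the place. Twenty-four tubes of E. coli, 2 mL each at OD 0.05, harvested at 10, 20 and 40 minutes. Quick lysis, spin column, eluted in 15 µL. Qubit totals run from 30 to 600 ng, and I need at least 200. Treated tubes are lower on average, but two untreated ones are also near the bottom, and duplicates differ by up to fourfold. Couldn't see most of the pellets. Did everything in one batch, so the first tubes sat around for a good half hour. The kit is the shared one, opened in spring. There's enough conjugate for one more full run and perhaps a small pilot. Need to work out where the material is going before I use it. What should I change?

You're most likely losing those invisible pellets, with the wait adding degradation. Pilot these changes on untreated cells in triplicate, against your current method:

1. Harvest straight into two volumes of RNAprotect, so waiting matters less.
2. Spin for 10 minutes, hinges outward, and pipette off the supernatant. Freeze the pellets, then extract in randomised batches of six.
3. Add a lysozyme digestion and elute in 30 µL, since 15 may under-wet the membrane.

Also put 500 ng of good RNA through the kit. Poor recovery means you need fresh buffers or columns.

If yields still scatter, collect on 0.2 µm filters. Once they consistently exceed 400 ng, try a treated pair at 40 minutes. Growth inhibition may really lower yield, in which case drop a time point and use larger volumes.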